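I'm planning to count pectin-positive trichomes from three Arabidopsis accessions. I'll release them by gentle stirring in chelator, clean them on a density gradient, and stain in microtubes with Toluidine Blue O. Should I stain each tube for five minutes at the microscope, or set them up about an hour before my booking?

**Best answer:** Your dye has to soak into cells that have had very little rough treatment. Wherever a target is well enclosed, a short exposure can miss it. The bacterial fibre curli can go undetected in gut samples after an acid treatment that works on cultures, possibly because surrounding tissue protects it.

For you, the protection is probably the undamaged wall. At five minutes most cells will be faint, even after the gradient, and you could mistake slow uptake for missing pectin.

Take the hour, since five minutes suits vortexed trichomes but undercounts stirred ones. Add 20 µL of 0.02% dye to 20 µL of cells and keep them dark. Check beforehand that counts have plateaued in all three accessions, then time every tube alike.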